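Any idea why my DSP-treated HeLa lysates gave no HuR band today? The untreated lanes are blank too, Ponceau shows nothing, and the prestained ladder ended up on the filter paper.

Your transfer failed, most likely because it ran backwards. A ladder on the filter paper and a blank Ponceau mean there was no protein on the membrane to detect, so this says nothing about the DSP or your HuR antibody.

The quickest check is which filter paper carries the ladder.

- If it's the paper behind the gel, the stack, cassette or leads were reversed. Proteins move towards the positive electrode, so the membrane must sit between it and the gel. In a typical Bio-Rad wet tank, build from the black side with sponge, paper, gel, membrane, paper and sponge, then insert the cassette black to black. On most semi-dry units, the membrane goes underneath the gel.
- If it's the paper behind the membrane, the proteins passed through without binding. With PVDF, check that it was wetted in methanol for about 30 seconds and kept wet afterwards. Over-transfer is less likely, because it usually leaves the larger proteins on the membrane. For HuR, at about 36 kDa, 100 V for an hour in cold Tris-glycine buffer with 20% methanol and no SDS is plenty, and a 0.2 µm membrane adds some margin.

Today's membrane isn't worth reprobing, so run a new gel with 20 to 30 µg of your remaining lysate per lane. Heat the DSP samples for five minutes at 95 °C with fresh 50 to 100 mM DTT if you want HuR at its monomer size. If lysate is scarce, test the setup with a ladder alone first.

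Next time, lift a corner of the membrane to check for the ladder before dismantling the stack, and stain with Ponceau before blocking so you don't spend antibody on an empty blot.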